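Two bottles of amylase can state the same activity and leave very different amounts of starch undigested in the same wholemeal flour. Something in the flour possibly hinders certain lots. Because some flours shift more than others, the apparent gap between wheats depends on the bottle.

Likewise, an enzyme bought to clip fucose from sugar chains can help remove chains that never had any. A trace of another enzyme is probably responsible, but the analyst records fucose.

In each case, an unstated property of a reagent is reported as a property of the sample. Consider a typical request to our elemental analysis facility.

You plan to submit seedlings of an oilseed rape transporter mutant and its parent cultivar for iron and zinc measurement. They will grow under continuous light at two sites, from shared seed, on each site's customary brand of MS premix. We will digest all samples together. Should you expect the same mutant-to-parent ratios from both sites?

Your two brands are nominally one material, and any unstated difference between them may affect the lines unequally. They correspond to the amylase bottles, and your genotypes to the flours. The counterpart of the stray enzyme is known: commercial MS can contain citrate, at 50 µM in one product, although standard MS has none. In Arabidopsis it can lower iron and create genotype differences in zinc. We can only suspect this in rape, but your ratios may disagree, making a real phenotype look unreliable.

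Agreeing on one brand would leave any citrate dependence hidden. We recommend that both sites prepare MS from individual salts, with 0, 50 and 100 µM citrate at pH 5.7. Send at least three age-matched replicates per genotype and medium, labelled with citrate concentration, so that we can test whether it changes the ratios.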